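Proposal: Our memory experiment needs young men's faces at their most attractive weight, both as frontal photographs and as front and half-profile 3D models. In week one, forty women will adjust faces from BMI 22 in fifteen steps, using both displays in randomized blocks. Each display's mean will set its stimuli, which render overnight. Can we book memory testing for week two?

Review: This schedule commits you to a number obtained in one setting and used in another. That goes wrong when calibration holds constant something influential that later changes, since its error bars omit that influence. In genetics, support for weak gene flow can persist across small sets of species, then vanish when all are included.

For faces, the influential choice is format. Two-view 3D optima run about 1.4 BMI units above photographic ones, although changing raters barely matters. A calibration using photographs alone would leave your models too lean.

However, your models take their value from ratings of models, and your photographs from ratings of photographs. No optimum passes between formats, so there is nothing to correct. Calculate the two means, render each set at its own value, and book week two.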